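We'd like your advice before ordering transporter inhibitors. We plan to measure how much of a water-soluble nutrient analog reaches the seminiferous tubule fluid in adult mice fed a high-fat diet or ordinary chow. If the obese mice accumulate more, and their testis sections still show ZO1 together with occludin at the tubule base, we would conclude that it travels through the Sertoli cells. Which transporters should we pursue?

First exclude leakage between the cells. The staining you describe persists in adult claudin-11-deficient mice, whose tubules leak and show fragmented ZO1 when mounted whole. Your obese mice might differ, but a similar defect would send you after a transporter needlessly.

Take a few age-matched animals per diet. Compare sections of one testis with ZO1 whole mounts of the other, judging continuity blind. In additional testes, inject a small biotin tracer between the tubules, since even continuous ZO1 cannot prove a seal. Order inhibitors if the tracer stops at the junctions. Otherwise, investigate the leak.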